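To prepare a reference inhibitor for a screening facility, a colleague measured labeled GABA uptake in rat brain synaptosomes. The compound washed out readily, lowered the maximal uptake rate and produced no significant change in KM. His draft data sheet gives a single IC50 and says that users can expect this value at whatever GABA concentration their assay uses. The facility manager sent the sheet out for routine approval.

I would hold back the promise of a single IC50. An inhibited KM can be uncertain over a fivefold range, which easily hides an uncompetitive component. When a carrier's return step is slowest, substrate makes it accumulate facing the cytoplasm. A compound favoring that conformation then gains potency, perhaps threefold, and users could mistake the shift for a faulty assay.

Before release, obtain complete dose-response curves in one session at GABA levels far below, near and well above KM. Use initial rates and one preincubation schedule throughout. Report IC50(low GABA)/IC50(high GABA) with its confidence interval. An interval wholly above 1 contradicts the draft.

Next, fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [GABA]/(KM + [GABA]). Print Kic and Kiu, the apparent constants for resting and saturated carrier, so users can calculate their own expected IC50.

The size of this effect is poorly established across transporters and can depend on ion gradients, so make the measurements in the buffer the facility actually supplies.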